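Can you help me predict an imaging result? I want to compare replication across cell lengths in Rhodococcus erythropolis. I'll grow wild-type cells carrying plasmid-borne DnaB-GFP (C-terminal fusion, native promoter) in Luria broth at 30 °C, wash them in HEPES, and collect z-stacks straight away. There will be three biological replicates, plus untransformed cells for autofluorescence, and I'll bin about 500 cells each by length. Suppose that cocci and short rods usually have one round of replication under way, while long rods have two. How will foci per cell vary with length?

If I imagine getting a misleading curve despite a clean autofluorescence control, I first suspect the fusion, because untransformed cells cannot tell me whether a green spot is a replication fork. GFP could impair DnaB's helicase activity. However, these cells retain their normal chromosomal dnaB, and the helicase is a hexamer, so tagged subunits can join untagged ones and mark forks without being fully active on their own. To spoil the trend, the fusion would have to be largely excluded from forks, aggregate extensively or poison replication. With the native promoter and wild-type protein present, I consider that unlikely, although plasmid copy number may raise the diffuse background. Normal growth and cell lengths would argue against poisoning, and loss of foci in stationary phase would support their link to replication.

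Next I wonder whether forks could disappear during the HEPES wash. A long wait without nutrients could let rounds finish while preventing new ones, but a round takes tens of minutes or longer. Imaging straight away should lose only a small fraction.

Finally, I need to translate forks into spots. One bidirectional round has two forks, which appear as one focus when close together and two when apart. Two rounds give four forks if two separate chromosomes are replicating, or six if both daughter origins fire again before the first round ends. Merging will reduce those counts, but it would have to be much stronger in long cells to erase the difference, and those cells offer more room for separation.

On your assumption, I expect foci per cell to rise with length. Cocci and short rods should mostly show one or two, and long rods roughly two to four, occasionally more. Neighbouring bins will overlap, and the mean need not exactly double.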